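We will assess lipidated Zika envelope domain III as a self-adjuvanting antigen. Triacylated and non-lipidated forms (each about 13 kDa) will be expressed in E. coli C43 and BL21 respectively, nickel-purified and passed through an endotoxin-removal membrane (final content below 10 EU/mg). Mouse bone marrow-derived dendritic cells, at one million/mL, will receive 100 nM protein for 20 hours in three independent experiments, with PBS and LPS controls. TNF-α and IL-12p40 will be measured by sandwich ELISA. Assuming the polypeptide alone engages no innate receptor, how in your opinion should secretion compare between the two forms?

Triacylated proteins activate dendritic cells through TLR2/TLR1, driving NF-κB-dependent cytokine production. The non-lipidated form lacks that ligand.

Could residual endotoxin imitate this? At 100 nM, a 13 kDa protein is 1.3 µg/mL, so cultures receive under 0.013 EU/mL, roughly 1 pg/mL of LPS. That is far below the nanogram-per-millilitre doses normally used for strong activation, and both preparations meet the same limit. It would not explain a substantial difference.

The lipidated form should therefore induce clear TNF-α and IL-12p40 secretion, though not necessarily as much as the LPS control, while the non-lipidated form should remain near PBS. That result would support intrinsic adjuvant activity from the lipid.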